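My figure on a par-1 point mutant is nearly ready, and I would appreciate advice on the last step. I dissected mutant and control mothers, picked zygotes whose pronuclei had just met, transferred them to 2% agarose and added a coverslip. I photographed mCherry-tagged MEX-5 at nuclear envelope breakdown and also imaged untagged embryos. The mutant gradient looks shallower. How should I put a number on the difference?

Use the standard ratio on the images you have. A coverslip can make weak mutants erratic if it compresses them while they are still setting up polarity, before pronuclear migration. Yours had reached pronuclear meeting before you covered them, so that concern does not apply.

Draw a wide stripe along each embryo's long axis and take mean intensities in fixed anterior and posterior windows, scaled to embryo length. Subtract the untagged background from both and divide anterior by posterior. Show the individual ratios and the difference between genotypes with a confidence interval. A lower mutant ratio indicates weaker asymmetry.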